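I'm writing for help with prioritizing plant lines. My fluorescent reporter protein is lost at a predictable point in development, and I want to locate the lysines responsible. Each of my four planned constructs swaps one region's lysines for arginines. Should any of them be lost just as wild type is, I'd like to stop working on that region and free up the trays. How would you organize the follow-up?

Keep those regions in play. With H1.1-RFP in Arabidopsis female spore mother cells, a large folded-domain block disappears like wild type despite containing a substitution that gives persistence alone. Treat that as possible, though unconfirmed, for your protein.

Use ubiquitination evidence from any tissue to choose about six lysines, and mutate them together. If they stabilize, separate the suspected site from the rest; otherwise try single sites. Score several independent lines blind against wild type. Give the first free trays to the best-supported single mutant from each negative region.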